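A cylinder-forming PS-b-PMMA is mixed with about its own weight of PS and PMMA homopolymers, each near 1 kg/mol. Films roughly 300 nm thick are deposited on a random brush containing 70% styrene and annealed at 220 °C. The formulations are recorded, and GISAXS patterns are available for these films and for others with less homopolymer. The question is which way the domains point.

A hasty assignment from neat-copolymer rules, vertical cylinders and horizontal lamellae, probably gets both orientations backward.

Begin with a mass balance. A homopolymer mass fraction h with PS fraction s, added to copolymer with PS fraction f, gives total PS of (1 − h)f + hs. Cylinders give way to lamellae below roughly 0.45–0.6, depending on s.

Next consider the wall. Chain ends favor it, so short chains should collect there. Horizontal cylinders let the matrix and its PS homopolymer cover the PS-rich brush, compensating for excluded PMMA. Horizontal lamellae would exclude far more PMMA homopolymer, whereas vertical lamellae admit both. Hence expect horizontal cylinders and mostly vertical lamellae.

The scattering follows from geometry. Horizontal cylinders place first-order reflections 30° above the film plane, projecting to q* cos 30° = (√3/2)q*. Track the primary position q* from low loading to recognize this. Vertical lamellae repeat laterally, giving integer multiples of q* without a ring.

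The enrichment is inferred and the evidence narrow, so verify orientation in cross section.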